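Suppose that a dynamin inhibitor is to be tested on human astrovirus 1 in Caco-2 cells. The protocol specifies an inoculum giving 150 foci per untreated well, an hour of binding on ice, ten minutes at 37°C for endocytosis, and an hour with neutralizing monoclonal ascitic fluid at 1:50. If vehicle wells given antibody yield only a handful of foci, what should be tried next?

The waiting period here is based on how long an event should take, whereas the readout is survival of a challenge. Such readouts can trail the event considerably, possibly because the challenge interferes with work already in progress. A weak signal may then mean only that it was collected too soon.

The event in this case is endocytosis, and the challenge is concentrated antibody. Sparse foci invite the conclusion that the inoculum is too small, but adding virus would still sample only the foot of the curve, where inhibition is hard to distinguish from background.

Astrovirus 1 takes about an hour to reach half-escape from monoclonal antibody, and about two from polyclonal serum. Both exceed the roughly 43 minutes for genome release, so even uncoating sets no upper limit. The next experiment is therefore a time course without inhibitor. Hold the antibody conditions constant and warm for 0, 30, 60, 120, 180 and 240 minutes. Expect essentially no foci at zero. Interpolate the time giving half the no-antibody count, here about 75 foci, and test the inhibitor there.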